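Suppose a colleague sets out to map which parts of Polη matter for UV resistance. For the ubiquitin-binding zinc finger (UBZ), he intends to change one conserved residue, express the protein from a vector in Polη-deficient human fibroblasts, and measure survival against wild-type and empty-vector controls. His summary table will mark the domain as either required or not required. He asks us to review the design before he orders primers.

The customary approach treats a point mutant as the protein minus one function, but a substitution can disturb more than its target. In these fibroblasts, an ectopic UBZ point mutant can accumulate poorly on chromatin and protect far less than a nuclear-targeted protein lacking the whole domain. His table could say "required" and conceal considerable rescue without the UBZ.

The main revision is to test residues 1–511, fused at the C terminus to an artificial nuclear localization signal, beside his mutant. He should match expression and targeting signals and verify abundance and localization.

That fragment needs controls of its own. It forms no foci with PCNA, is weaker at promoting PCNA ubiquitination and lacks the PCNA-binding motif PIP2, so he should add a full-length PIP2 mutant. He should also combine alanine substitutions in PIP1, PIP2 and PIP3, because full-length singles and doubles can look normal when the triple is impaired. The fragment with PIP1 and PIP3 mutated fares worse than the triple, meaning that the tail contributes more than PIP2, whether through the UBZ or something else.

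Next he should fractionate, since PIP2 mutants reach chromatin despite lacking foci. Cells harvested 3 hours after 15 J/m² UVC are extracted with 0.5% NP-40 and 150 mM KCl. The pellet receives 2.5 U micrococcal nuclease for 10 minutes at room temperature, and the released protein is immunoblotted.

For survival, he can read viability after 4 days in 1 mM caffeine. The pattern holds under those conditions in immortalized XP2SASV3 cells, but he must check it with his own line and substitution.

If his mutant rescues fully, that residue is dispensable in the assay. If both designs fail despite an active polymerase core in the fragment, he should enter "probably required". If only the fragment rescues, he should enter "construct-dependent" and follow up with a domain-only deletion or a different substitution.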